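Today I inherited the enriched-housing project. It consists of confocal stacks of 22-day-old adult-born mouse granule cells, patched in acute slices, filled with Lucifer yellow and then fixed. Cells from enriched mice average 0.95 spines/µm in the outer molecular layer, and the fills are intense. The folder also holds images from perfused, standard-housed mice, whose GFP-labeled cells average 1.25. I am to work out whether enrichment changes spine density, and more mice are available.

A quick comparison would say that enrichment lowers density by 24%, and that could have even the direction wrong. Housing and preparation changed together. Young granule cells filled in slices can come out at a little over half the perfused density, perhaps because new spines retract, though that is unproven. Intense dye is no protection, and the extra spines seen in sliced CA1 belong to unpatched cells of a different type.

First, I will verify that the perfused baseline comes from the same cell age and layer.

Second, I need an expectation for standard-housed fills, which is 1.25 × 0.56 = 0.70 spines/µm. Against that, 0.95 would be an increase. But the factor has little evidence behind it, and sampling error alone spans about 0.4 to 0.75, giving 0.50 to 0.94. If our protocol differs, for example by not cutting in ice-cold choline, I should allow more. I cannot claim an effect yet.

Third, I will prepare standard-housed mice both ways and divide the filled mean by the perfused mean to get our own factor. Time since slicing, filling duration and fixation must match the enriched fills.

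Fourth, I will count unpatched GFP cells in those slices. A deficit against perfused tissue would implicate slicing or fixation, and a further deficit in filled neighbors would implicate patching or filling.

Fifth, and most important, I will test enriched fills against standard-housed fills, with no pooling across preparations. Perfusing some enriched mice will show whether the housing ratio agrees, as it should if the loss is proportional. For power, a 30% effect means about 0.21 spines/µm in fills, so I will use that instead of the perfused 0.38.

Finally, I will confirm that both housing groups have the same marker at similar brightness, since dim cells get undercounted. If bright control fills still count low, the preparation is the likely reason.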